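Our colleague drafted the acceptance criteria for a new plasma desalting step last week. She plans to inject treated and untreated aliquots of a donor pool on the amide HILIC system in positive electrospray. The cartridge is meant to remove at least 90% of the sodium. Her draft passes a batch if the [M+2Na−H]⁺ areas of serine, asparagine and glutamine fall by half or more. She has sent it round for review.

This criterion could reject batches that worked. When polar amino acids like these elute behind sodium, their disodium adducts can grow after desalting. The likely reason is that ionization recovers by more than the adduct fraction falls. Declines are expected only for the earliest, least polar amino acids, such as tryptophan.

She should judge removal from the sodium formate cluster at m/z 226.95, confirm where her three markers elute relative to it, and allow their adducts to rise. Since the pattern is not firmly established, she should record its size in her paired aliquots.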